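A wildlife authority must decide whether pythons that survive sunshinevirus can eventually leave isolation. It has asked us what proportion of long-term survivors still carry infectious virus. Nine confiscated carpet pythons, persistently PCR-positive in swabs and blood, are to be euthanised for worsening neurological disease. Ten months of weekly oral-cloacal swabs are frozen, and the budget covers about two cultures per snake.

**Analysis plan**

The estimate depends chiefly on specimen choice. Brain and lung will go to histology, because even visibly affected tissue from these organs tends to yield no virus late in infection. Culturing them could make carriers appear safe.

For each snake, we will rank swabs from the third month onward by qPCR. The strongest will be vortexed, clarified and filtered at 0.45 µm. The second culture will receive pooled, homogenised and clarified liver and kidney.

Both will be grown on viper heart cells with antibacterial and antifungal agents, passaged weekly and examined for syncytia alongside samples from uninfected snakes. Supernatant qPCR will confirm recovery. If both fail, reserve funds will cover another high-load swab.

The primary outcome is the number of snakes with any confirmed isolate divided by the number tested. We will report it as a minimum, since failed cultures cannot establish clearance. Each positive will be assigned to its collection date, because an earlier swab does not demonstrate shedding at death. No release recommendation will rest on negative cultures alone.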